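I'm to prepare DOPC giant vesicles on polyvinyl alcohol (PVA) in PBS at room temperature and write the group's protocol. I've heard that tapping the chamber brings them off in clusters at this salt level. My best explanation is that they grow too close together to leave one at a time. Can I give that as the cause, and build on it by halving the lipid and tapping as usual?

No on both counts. I can write that DOPC swells in saline as crowded hemispheres attached to the PVA, and that tapping releases dense clusters. Crowding is a plausible cause, but salt might instead make the membranes adhere, and using less lipid is unproven as a cure by itself.

What does work is changing the harvest. My protocol will specify a light load, 5 µl of 1 mg/ml over a 22 mm circle. After swelling, we'll gently pipette 200 µl of buffer up and down just above the film, with no tapping or sonication.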